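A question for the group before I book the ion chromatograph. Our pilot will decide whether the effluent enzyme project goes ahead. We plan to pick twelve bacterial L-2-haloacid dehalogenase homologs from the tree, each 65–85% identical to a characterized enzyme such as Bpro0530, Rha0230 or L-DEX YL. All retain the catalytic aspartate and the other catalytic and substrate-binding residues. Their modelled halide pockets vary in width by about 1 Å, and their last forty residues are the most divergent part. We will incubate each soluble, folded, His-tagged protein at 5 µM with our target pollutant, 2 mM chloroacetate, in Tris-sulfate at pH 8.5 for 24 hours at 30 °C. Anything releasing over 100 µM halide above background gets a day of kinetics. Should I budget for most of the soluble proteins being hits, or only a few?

I am starting with soluble, folded proteins, so the usual losses at expression are already behind me. At 65 to 85% identity with the catalytic and binding residues intact, I expect the chemistry to be conserved unless something specific interrupts it.

The substrate has to bind first. Could 1 Å of pocket variation exclude it? That might matter for fluoroacetate, where cleavage requires very precise halide stabilization, but chloroacetate is a small, standard substrate for this family, and some of that variation may be modelling error. The divergent tails could alter access, stability or rate, yet they give me little reason to expect a dead active site.

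Next the aspartate displaces chloride and the ester intermediate hydrolyses to glycolate. Reaching 100 µM takes only 5% conversion, or twenty turnovers per enzyme in 24 hours. Typical active family members turn over on a scale of seconds or faster, so even a thousandfold slower homolog could pass, as could one that survives only the first hour. The alkaline pH and 30 °C suit these enzymes.

Once released, chloride stays in solution and is easily measured at this level. Could it come from elsewhere? Spontaneous hydrolysis and reaction with Tris should be slow and covered by the background, and the sulfate buffer adds little chloride. Protein stocks are a possible source, though. Assuming 150 mM NaCl and a hundredfold dilution, they would add 1.5 mM, enough to fake a hit against a buffer blank.

I would budget kinetics for most of them, about ten or eleven if all twelve are soluble, and I am roughly 90% sure of a clear majority. I would exchange the proteins into Tris-sulfate before the assay.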